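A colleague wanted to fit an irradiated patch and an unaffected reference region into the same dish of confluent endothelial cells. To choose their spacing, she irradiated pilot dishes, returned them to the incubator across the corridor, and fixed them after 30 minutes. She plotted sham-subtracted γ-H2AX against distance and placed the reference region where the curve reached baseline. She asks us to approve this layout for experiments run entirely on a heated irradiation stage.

The spacing should not be approved yet, because the pilot dishes crossed a corridor and the future dishes will stay still. Her reference region could lie within the undisturbed bystander zone, which would shrink every patch-versus-reference difference.

Carrying may seem to give a cautious margin by spreading the signal farther. Yet neighbouring cells apparently renew the signal, and mixing probably thins out the messengers they need to do so. Distant damage can therefore fall. Sham subtraction misses this because unirradiated dishes have no radiation-triggered relay to interrupt.

She should repeat the pilot on the heated stage, without movement or medium changes before fixation, alongside carried dishes. Both groups need their own shams and identical timing. In each distance bin, she should compute 100 × positive nuclei / total nuclei and subtract the sham value. The stationary-minus-carried difference over a predefined band will show whether this thinly documented effect matters in her cells.

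The reference region belongs beyond the point where the stationary curve reaches baseline, checked at every planned fixation time.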